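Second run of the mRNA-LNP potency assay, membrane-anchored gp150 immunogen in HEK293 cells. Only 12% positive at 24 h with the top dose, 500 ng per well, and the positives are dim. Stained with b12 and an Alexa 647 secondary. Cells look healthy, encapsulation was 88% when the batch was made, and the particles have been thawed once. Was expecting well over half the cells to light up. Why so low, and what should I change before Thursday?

My first suspect is particles that lost potency on freezing and thawing, especially if stored without sucrose. The 88% describes the fresh batch, and 500 ng should be ample in a 96- or 24-well plate.

- Repeat RiboGreen with and without Triton, and check size by DLS if available. Lower encapsulation or larger particles would support damage, although normal results don't exclude degraded RNA. Use fresh particles or an unthawed aliquot.
- Uptake may be poor, because ionizable LNPs generally depend on ApoE. Dose cells at 60 to 70% confluence in 10% FBS, and try adding about 1 µg/mL ApoE3.
- b12 may be underreporting, since it misses many strains and binds closed trimers poorly. Glycan shielding of the CD4 binding site can leave a well-expressed Env dim with VRC01 too, even if both neutralize that strain. Compare 2G12 and PGT121, which bind elsewhere, at 5 to 10 µg/mL, and harvest with EDTA instead of trypsin.

Before Thursday, run one plate comparing the LNPs with and without ApoE against the same mRNA delivered with MessengerMAX, plus untreated cells. Stain each separately with b12, 2G12 and PGT121 at 24 hours, since a strain can lack either of the last two epitopes.

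If only the lipofected cells are bright, the particles are at fault. Rescue by ApoE points to uptake, and rescue by another antibody points to b12, so switch to that antibody for potency. If everything is dim, check mRNA integrity and test the secondary on known positive cells. If you can't fit in a pilot, add these arms to Thursday's run.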